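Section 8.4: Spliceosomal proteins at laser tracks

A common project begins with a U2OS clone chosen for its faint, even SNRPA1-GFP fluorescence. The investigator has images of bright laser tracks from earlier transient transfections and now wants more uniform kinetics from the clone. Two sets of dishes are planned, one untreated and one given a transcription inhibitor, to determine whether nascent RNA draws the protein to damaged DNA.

The intuitive forecast is a bright control track that fades with inhibition. Expect the reverse. A track requires available molecules as well as binding sites, and in a faint clone most molecules are probably engaged in splicing. Transfection supplies a surplus, while inhibitors can release the existing stock.

Design the experiment around this supply. Treat separate dishes for about an hour with vehicle, 50 μM DRB or 100 nM spliceostatin A. Include transfected cells roughly two to four times as bright as the clone, and a GFP-only control. Image immediately after damage. Using background-subtracted intensities, divide the track's fold change by the nuclear fold change, and score recruitment when this exceeds one by more than the noise in undamaged regions.

Tracks that appear with both drugs and with higher expression suggest a limiting free pool. Because this account derives from one recruited protein in one cell type, check that the drugs also accelerate photobleaching recovery in undamaged nuclei. Such tracks do not establish that the endogenous protein normally accumulates.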